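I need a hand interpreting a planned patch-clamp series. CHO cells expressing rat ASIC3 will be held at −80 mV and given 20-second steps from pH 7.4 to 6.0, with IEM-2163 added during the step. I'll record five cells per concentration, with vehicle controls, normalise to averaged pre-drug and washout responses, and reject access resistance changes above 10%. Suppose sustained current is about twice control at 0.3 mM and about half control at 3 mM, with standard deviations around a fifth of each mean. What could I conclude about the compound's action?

Let's put the scatter beside the effects. At 0.3 mM we have a mean of 2.0 and a standard deviation of 0.4, so five cells give a 95% interval of roughly 1.5 to 2.5. At 3 mM we have 0.5 and 0.1, giving roughly 0.38 to 0.62. Could a few noisy cells have produced the reversal? The high-dose mean sits about eleven standard errors below control, and one odd cell large enough to cause that would have inflated the spread far beyond what we see. We can dismiss that explanation.

Next we compare timescales and electrical errors. The ASIC3 transient desensitises within roughly a second or two, so the end of a 20-second step is well clear of it. A sustained current of, say, 100 pA through 10 megohms gives a 1 mV error against an 80 mV holding potential. Averaging pre-drug and washout responses handles gradual rundown. None of these approaches a fourfold difference between concentrations.

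Could 3 mM compound use up the buffer? A free base could shift the pH by several tenths against a typical 10 mM buffer, but an amine salt should barely move it at pH 6.0. Adjusting the pH after adding the drug, as we normally would, removes that concern.

We can therefore conclude that IEM-2163 has a biphasic effect on sustained ASIC3 current under these conditions, potentiating it at 0.3 mM and inhibiting it at 3 mM. The likeliest reading is two opposing actions, with a gating effect such as reduced desensitisation overtaken by lower-affinity inhibition, plausibly pore block. These data alone do not establish two binding sites or tell us about the peak current. Intermediate concentrations would locate the crossover, and relief of inhibition at depolarised voltages would support pore block.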